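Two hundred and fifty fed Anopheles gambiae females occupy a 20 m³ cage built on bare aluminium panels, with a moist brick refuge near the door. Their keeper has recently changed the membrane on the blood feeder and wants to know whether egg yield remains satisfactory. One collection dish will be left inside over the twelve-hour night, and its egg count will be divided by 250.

Shine a dim lamp on the dish from dusk to morning, with the dish next to the refuge.

Eggs laid equal dish eggs plus floor eggs, so

dish eggs / 250 = true yield per female − floor eggs / 250.

In unbroken darkness, females often lay on reflective panels, probably confusing them with water. The last term then lowers the result, and the new membrane takes the blame. Lighting the nearby dish is meant to shrink that term. Its size is undocumented, so search the panels afterwards before trusting the count.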